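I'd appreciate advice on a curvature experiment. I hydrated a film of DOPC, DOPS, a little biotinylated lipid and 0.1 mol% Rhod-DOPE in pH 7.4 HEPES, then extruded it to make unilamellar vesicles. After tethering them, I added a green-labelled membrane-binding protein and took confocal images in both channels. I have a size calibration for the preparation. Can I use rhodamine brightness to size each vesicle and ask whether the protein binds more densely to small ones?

Yes, the usual area analysis fits your samples. Rhod-DOPE can follow volume when it is premixed into ionizable-lipid RNA nanoparticles, probably because cationic lipid captures the anionic dye in the core during acidic assembly. Your vesicles are single bilayers around water, so they have no lipid core for the dye to enter.

1. Subtract local background, correct for channel bleed-through, and integrate each isolated spot.
2. Calculate radius as r = k√I, where I is rhodamine intensity and k comes from your size calibration. A vesicle four times as bright has twice the radius.
3. Divide protein intensity by rhodamine intensity to obtain relative protein density on the membrane.
4. Plot that density against radius, keeping protein concentration and imaging settings fixed.

A level plot means that there is no detectable curvature preference, while a rise toward small radii suggests a preference for curved membrane. Exclude spots near the detection limit, since an underestimated rhodamine value makes a vesicle look both smaller and more densely coated. Image protein-free vesicles to establish the green background.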